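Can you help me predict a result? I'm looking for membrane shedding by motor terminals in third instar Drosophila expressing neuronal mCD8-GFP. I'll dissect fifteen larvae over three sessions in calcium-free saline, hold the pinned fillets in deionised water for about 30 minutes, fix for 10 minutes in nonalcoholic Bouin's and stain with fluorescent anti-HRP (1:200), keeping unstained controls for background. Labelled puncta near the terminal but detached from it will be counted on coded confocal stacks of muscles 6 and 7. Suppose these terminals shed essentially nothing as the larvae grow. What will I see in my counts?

I'll follow one bouton through the procedure. In calcium-free saline it is quiet and roughly in osmotic balance. Dissection might tear off an occasional fragment, and fixation or washing might add a few, but careful filleting and brief Bouin's fixation normally preserve terminals well. I would expect only a small background from those steps.

Then the bouton goes into deionised water. Its interior is at roughly 300 milliosmoles per litre, the bath is near zero, and the opened cuticle offers no protection. Water enters within seconds. Over the following minutes, bouton and muscle swell, membranes bleb and rupture, and the thin connections between boutons bead and break. Thirty minutes is ample for extensive damage, so the fixative preserves a terminal that has already been disrupted.

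Those fragments still carry the neuronal epitopes recognised by anti-HRP, along with mCD8-GFP, so agreement between the labels would not prove natural shedding. Unstained controls only show autofluorescence, and coding the stacks cannot help when every larva has had the same treatment.

I therefore expect detached puncta, probably many, across all three sessions even if the living terminals shed nothing. They should lie beside swollen or fragmented boutons and damaged muscle, with some junctions too disrupted to score. I would drop the water step and fix immediately after dissection, using calcium-free HL3 or similar saline for any brief hold. On your assumption, counts should then fall close to zero.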